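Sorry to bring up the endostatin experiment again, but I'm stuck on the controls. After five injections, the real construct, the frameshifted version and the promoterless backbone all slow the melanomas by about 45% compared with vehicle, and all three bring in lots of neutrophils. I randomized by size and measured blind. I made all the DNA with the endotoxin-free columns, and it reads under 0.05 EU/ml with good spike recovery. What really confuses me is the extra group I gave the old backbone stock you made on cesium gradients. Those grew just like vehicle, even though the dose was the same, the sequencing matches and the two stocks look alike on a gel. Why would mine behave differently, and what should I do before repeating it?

No need to apologize, that cesium group was the right experiment. Your column preps most likely carry a bacterial immunostimulant that the endotoxin assay misses and cesium banding removes. Its identity is uncertain, but candidates include lipoproteins, sheared E. coli genomic DNA and polysaccharides such as colanic acid. So far there's no evidence of an endostatin effect, though inflammation could be masking one.

I'd extract all three with Triton X-114, which pulls out hydrophobic contaminants. To DNA at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, add 0.03 volumes of TE-equilibrated detergent. Vortex, ice for 15 minutes, warm to 37°C for ten, and spin at 400 × g for two at room temperature. Keep the upper phase, repeat twice, then isopropanol precipitate and wash with 70% ethanol, using endotoxin-free reagents throughout.

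Before the full repeat, confirm endostatin secretion from transfected cells and compare growth curves in a small cohort given vehicle, unextracted backbone or extracted backbone. Save the remaining old stock, since it's your reference.

If activity persists, compare both backbone stocks by qPCR for an E. coli chromosomal gene, aiming for well under 1% host DNA. Digest some of yours with Plasmid-Safe exonuclease, repurify, and compare macrophage TNF responses to digested, mock-digested and cesium DNA. If digestion removes the excess activity, that implicates genomic DNA. Otherwise, try a TLR2 reporter for lipoproteins. Then remake all three with gentle lysis, under five minutes, and double cesium banding, thoroughly remove the ethidium and dialyze. If the ultracentrifuge isn't available, order lots with a host DNA specification.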